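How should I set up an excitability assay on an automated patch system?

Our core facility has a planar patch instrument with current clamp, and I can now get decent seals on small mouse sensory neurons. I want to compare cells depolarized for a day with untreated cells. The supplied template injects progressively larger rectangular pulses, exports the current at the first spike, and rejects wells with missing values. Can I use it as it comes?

Change both the stimulus and the rejection rule. On a chip, just as with a pipette, an instantaneous current jump can squeeze out a spike ahead of sodium channel inactivation. Impaired cells may therefore score like controls. Ramps tend to separate them, probably by demanding that channels remain available longer.

Load cells promptly enough to record within an hour of ending treatment, and bring each to −60 mV. Program 1 s ramps with peaks spaced 10 pA apart, up to 1 nA. Follow these with 1 s rectangles at the same spacing to locate each well's rheobase, then collect spike counts at one through four times that value. Differences may show only at the top.

Crucially, a blank ramp value must not trigger rejection. If that well spikes to rectangles, export it as a nonresponder, censored at the maximum. Report ramp rheobase and the share responding, using Fisher's exact test for the latter.

These settings come from manual recording, so run an untreated chip first and verify that most neurons respond within range.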